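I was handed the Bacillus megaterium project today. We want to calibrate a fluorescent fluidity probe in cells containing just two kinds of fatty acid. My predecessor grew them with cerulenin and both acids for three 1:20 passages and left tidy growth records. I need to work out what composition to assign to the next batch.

Normally I would calculate carryover, one part in 8,000, but that assumes the drug instantly silenced all synthesis. Growth records cannot tell me that. Even B. subtilis may need five to eight passages for adaptation and clearance, though evidence is sparse and my species could differ.

I'll check methyl esters by GC/MS after every passage and continue until the native chains I haven't fed drop below our tolerance. Alongside, I'll inoculate cerulenin medium without fatty acids, which should stay clear. The composition I assign will be the one measured at harvest.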